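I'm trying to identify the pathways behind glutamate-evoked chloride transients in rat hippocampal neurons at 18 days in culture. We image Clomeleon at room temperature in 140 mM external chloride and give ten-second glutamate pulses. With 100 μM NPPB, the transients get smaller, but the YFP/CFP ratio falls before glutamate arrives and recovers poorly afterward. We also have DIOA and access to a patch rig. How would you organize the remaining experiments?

That early fall could be chloride entering, so don't assign it to acidification yet. NPPB can depolarize neurons, increasing influx through unblocked routes. Passive chloride tends toward [Cl]out × 10^(Vm/59), with Vm in millivolts. In your bath, that means about 9 mM at −70 mV and 13.5 mM at −60 mV. Steps 2 and 3 matter most.

1. Establish a steady baseline in tetrodotoxin and matched vehicle. Add NPPB alone and allow three to four minutes for settling. Report that shift by itself, and measure transients from the new level.

2. Repeat in about 8 mM chloride, replacing the rest with gluconate. With outside and inside concentrations similar, a shift caused by influx should disappear. If it survives, suspect pH or optical interference. Check with a pH indicator too, because replacing chloride can change pH.

3. In current clamp, apply NPPB, glutamate and the two together. Depolarization with NPPB alone would supply a drive for entry. If glutamate reaches the same voltage with and without the drug, weaker excitation cannot by itself explain your smaller transients.

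4. Obtain resting and chloride reversal potentials using gramicidin perforated patches, which preserve internal chloride. Passive entry needs Vm positive to reversal, a condition that immature or already loaded cells may not meet.

5. Give 20 mM potassium for one minute to see whether depolarization mimics the shift. Interpret a match cautiously, since potassium also reduces extrusion by KCC2.

6. Tabulate baseline, peak and recovery separately for NPPB, DIOA and additional blockers, as none is specific. Both of your drugs can elevate resting chloride and stall recovery, so the peak is more likely to distinguish them.

Support for this account is slim, and depolarization has not been proven to cause the NPPB baseline rise. You can test it by imaging while holding voltage constant during drug application. Effect sizes may also differ in intact tissue.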